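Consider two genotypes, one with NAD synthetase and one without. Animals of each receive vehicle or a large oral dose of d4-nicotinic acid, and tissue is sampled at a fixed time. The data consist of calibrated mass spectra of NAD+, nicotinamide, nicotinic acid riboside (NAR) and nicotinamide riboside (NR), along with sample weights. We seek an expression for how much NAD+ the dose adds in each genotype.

Equating added NAD+ with labeled NAD+ could score a strongly responding knockout as unresponsive. To see why, follow the atoms.

The Preiss–Handler pathway requires synthetase and preserves the ring. Its product appears mainly as M+3, because redox cycling removes one deuterium. Call its net contribution P.

Alternatively, the precursor becomes NAR, on which BST1 acts:

d4-NAR + unlabeled nicotinamide → unlabeled NR + d4-nicotinic acid

This NR forms M+0 NAD+ without synthetase. Call that contribution E.

If the baseline pool B is otherwise unchanged, vehicle tissue contains B and dosed tissue contains B + P + E. Label measures only P, which approaches zero in knockouts. E has the same mass as B, so recovering it requires the vehicle group. The procedure follows.

1. Correct M+0 through M+4 for natural abundance and express them as absolute amounts per tissue mass. Percentages would conceal an unlabeled expansion.
2. For each animal, record unlabeled NAD+ (M+0), labeled NAD+ (M+1 through M+4) and their total.
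3. Within each genotype, calculate Δ = mean(dosed) − mean(vehicle) for all three, with confidence intervals. Then Δlabeled estimates P, ΔM+0 estimates E, and **Δtotal estimates P + E**.
4. Judge expansion by Δtotal, whether or not label appears.
5. Confirm that the tracer works by checking for a mainly labeled gain in wild types.
6. Examine the intermediates. Δtotal ≈ ΔM+0 > 0, accompanied by increased labeled NAR and unlabeled NR, supports exchange. Without those changes, slower NAD+ consumption could also explain the gain.
7. Inspect nicotinamide. If it is labeled, exchange can insert label and imitate P.

The route has only limited support, from mice. BST1 needs millimolar NAR to work near full speed, so E may be small at dietary doses or where the enzyme is scarce. To establish its responsibility, test whether removing BST1 as well abolishes the rise.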